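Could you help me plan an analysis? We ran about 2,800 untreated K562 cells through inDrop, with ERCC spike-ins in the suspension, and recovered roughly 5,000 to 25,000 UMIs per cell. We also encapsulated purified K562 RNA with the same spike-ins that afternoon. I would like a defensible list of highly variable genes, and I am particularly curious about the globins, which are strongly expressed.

Start by removing the ERCCs from both matrices, and skip fitting a dispersion curve. Even in identical droplets, spike-ins can vary far more than endogenous genes, which are essentially Poisson after accounting for depth. Your globins have most to lose, since a spurious dispersion of 0.1 triples the baseline at twenty UMIs per cell.

1. In each dataset, sum the endogenous counts N_i for all n droplets.
2. From each gene's counts k_i, obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1).
3. Plot log V against log M for the purified RNA, expecting V = M nearly everywhere. Results elsewhere have been inconsistent, so this check matters.
4. If it holds, score the cells' genes by V/M. Simulate Poisson(N_i × M) counts many times to set a false discovery threshold.
5. Require the globins and other abundant genes to beat approximately 1 + 0.01 × mean count too.

Expect many cellular genes to rise above the line. Keep the baseline fixed and prioritise large ratios, remembering that purified RNA cannot reveal lysis variation.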